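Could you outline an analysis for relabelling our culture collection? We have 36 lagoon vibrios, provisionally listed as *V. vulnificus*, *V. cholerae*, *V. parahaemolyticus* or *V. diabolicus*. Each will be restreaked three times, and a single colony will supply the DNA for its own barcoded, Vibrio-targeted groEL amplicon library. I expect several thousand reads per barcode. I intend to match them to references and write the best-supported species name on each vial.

Your approach is sound. These amplicons mislead when reads from a mixed culture are taken as proportions of cells: *V. vulnificus* and *V. cholerae* come out too high and *V. diabolicus* too low. Each of your libraries, however, starts from one purified colony. However efficiently its DNA is extracted and amplified, the sequence still belongs to that species, and there are no proportions to distort. You need no counted-cell mixtures for this job.

1. Assemble curated groEL (hsp60) references from Vibrio genomes. Cover the expected species and their close relatives, since some provisional names may be wrong.

2. Trim the references to the region your primers amplify, so that reads and references are compared over the same stretch.

3. Include both gene copies wherever a genome has two. *V. vulnificus* and *V. cholerae* carry one on each chromosome, so two sequence variants under one barcode need not mean two organisms.

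4. Sequence the libraries alongside your usual blanks, separate the reads by barcode, remove the primers and apply your normal quality filtering.

5. Remove off-target reads by requiring 90% identity to a Vibrio reference. This is only a filter, and passing it does not establish a species.

6. Assign the remaining reads to their best matches, and add together those matching either copy within a species.

7. Check that each barcode points clearly to one species. If a second species is well represented, inspect the blanks and restreak that culture. If the match is poor or tied between relatives, keep the name provisional.

8. Record the name, the closest reference, the percent identity and the version of the reference set.

For every culture with a clear match, put that name on the vial as planned, with no abundance correction.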